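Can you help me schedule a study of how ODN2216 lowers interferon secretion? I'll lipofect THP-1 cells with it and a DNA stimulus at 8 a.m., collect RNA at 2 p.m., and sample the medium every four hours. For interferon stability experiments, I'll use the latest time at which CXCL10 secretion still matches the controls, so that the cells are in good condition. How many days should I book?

Your timetable depends on one product announcing when the cells begin to fail. If its message goes on being translated after most others have stopped, the announcement comes late or never.

With this DNA in monocytes, CXCL10 is such a message. It moves onto heavier polysomes even as global translation falls, which is evident by six to eight hours. You would choose a late window, believe the cells healthy, and spend your bookings looking for the degradation of interferon that is barely being synthesised.

CXCL10 can't define a healthy period, so first book three independent days to measure translation. Include untreated cells and an equal-mass control with thymines in place of the terminal guanines, and check viability. Your 2 p.m. RNA will show whether IFNB1 is preserved while secretion falls. At 4 p.m., add 100 µg/ml cycloheximide and run lysates on 10–50% sucrose gradients, watching for polysome loss at 254 nm. Allow the following day for RT-qPCR of IFNB1 and CXCL10 in four fractions, each spiked equally with foreign RNA before extraction. Book stability experiments only if translation turns out normal.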